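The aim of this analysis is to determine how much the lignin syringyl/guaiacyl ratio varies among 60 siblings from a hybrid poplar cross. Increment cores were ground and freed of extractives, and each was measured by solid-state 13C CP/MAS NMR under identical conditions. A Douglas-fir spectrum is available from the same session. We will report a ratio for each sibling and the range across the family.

Ratios will come from constrained peak fitting. Subtracting Douglas-fir would rank siblings reasonably but shrink the family's range and roughly halve the values, probably because softwood's 153 ppm shoulder strips out true S intensity.

We will optimize pseudo-Voigt components at 153 ppm (S), 148.5 and 146.5 ppm (G), and any overlapping signals on one representative core. With positions, widths and shapes then locked, only amplitudes will differ among siblings. S/G will equal the S area over the combined G areas. Because this has not held in every laboratory, HSQC will check several siblings spanning the range.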